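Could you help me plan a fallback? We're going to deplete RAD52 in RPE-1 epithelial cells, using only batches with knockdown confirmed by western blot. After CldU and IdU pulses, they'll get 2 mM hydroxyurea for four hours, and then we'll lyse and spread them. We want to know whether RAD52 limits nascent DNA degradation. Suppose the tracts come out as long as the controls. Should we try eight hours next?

Most people would blame poor knockdown, but your blots will have screened for that.

Before pushing harder, consider what has to disappear for your measurement to change. When two overlapping objects cast one shadow, taking away either leaves the outline as it was, so a flat result can conceal a large loss. A fibre tract is such an outline, produced by both labelled strands of the reversed fork's arm. In fibroblasts with RAD52 inhibited, MRE11 appears to remove only one. Whether RPE-1 cells do likewise needs testing, but if so, you'd be mistaking damaged forks for stable ones. A longer stall could also introduce double-strand breaks, whose resection would muddy the interpretation.

I'd try S1 nuclease at your existing time point, after checking by neutral comet assay that breaks haven't appeared. Though best known for finding gaps, S1 also uncovers fork degradation by destroying the strand that keeps the tract looking long.

Permeabilise the cells on the dish with buffered 0.5% Triton X-100 for 5–10 minutes and wash. Apply 20 U/mL S1 for 30 minutes at 37°C in 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol, pH 4.6. Then wash, scrape and spread. Run control and depleted cells with and without enzyme, and with and without 50 µM mirin during the stall. Shortening in depleted cells that emerges only with S1, and that mirin prevents, would support hidden MRE11-dependent degradation.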